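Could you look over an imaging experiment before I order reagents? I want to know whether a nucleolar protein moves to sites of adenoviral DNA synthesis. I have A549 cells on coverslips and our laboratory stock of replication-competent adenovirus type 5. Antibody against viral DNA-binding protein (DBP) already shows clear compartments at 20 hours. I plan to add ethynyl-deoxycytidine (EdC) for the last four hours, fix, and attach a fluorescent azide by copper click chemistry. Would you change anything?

A click signal reports only the analog that the host cell has activated and that has entered DNA, so the cell line decides which nucleoside to order. EdC fails to label adenoviral DNA usefully in the E1-complementing lines HEK293 and HER911, where you would need vinyl-deoxyuridine and an intercalating acridine orange–tetrazine. You are using A549 cells, in which EdC works, so keep your plan.

1. Add 2.5 µM EdC from 16 to 20 hours after infection. Leave one infected coverslip without analog, and pulse an uninfected one as well.
2. Fix in 3% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10 minutes, and permeabilize in 0.5% Triton X-100 for 5 minutes.
3. Run your usual copper-catalyzed azide reaction on every coverslip, and immunostain DBP and the nucleolar protein in separate channels.
4. Confirm that the EdC signal coincides with DBP and exceeds the signal without analog.

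You can then measure how strongly your protein is enriched at those sites relative to the surrounding nucleoplasm.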